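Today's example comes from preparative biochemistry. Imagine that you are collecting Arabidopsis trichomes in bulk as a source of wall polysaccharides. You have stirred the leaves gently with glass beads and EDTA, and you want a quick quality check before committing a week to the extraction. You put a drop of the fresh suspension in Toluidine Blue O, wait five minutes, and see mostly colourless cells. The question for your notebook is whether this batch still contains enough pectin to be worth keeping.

A hasty verdict would be that the EDTA stripped out the pectin, and you might throw away a perfectly good batch. Stirred trichomes normally look like this at five minutes. Give them an hour and they generally turn pink-purple, a colour that vortexed trichomes reach almost at once. We think rough handling opens a way in for the dye, although that has not been proved.

So before you change the buffer, change the clock. Put 20 µL of rinsed suspension and 20 µL of 0.02% aqueous dye in a closed tube, and leave it for 60 minutes in the dark at room temperature. Run some vortexed trichomes alongside to show that the dye is good. Then make a wet mount and count the pink-purple cells out of all cells, including the clear ones.

The hour is only a rough guide, so look again at two hours if many are pale. Ruthenium Red gives you a second opinion on pectin. Remember that colour shows pectin is present, while measuring your yield takes a chemical assay.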